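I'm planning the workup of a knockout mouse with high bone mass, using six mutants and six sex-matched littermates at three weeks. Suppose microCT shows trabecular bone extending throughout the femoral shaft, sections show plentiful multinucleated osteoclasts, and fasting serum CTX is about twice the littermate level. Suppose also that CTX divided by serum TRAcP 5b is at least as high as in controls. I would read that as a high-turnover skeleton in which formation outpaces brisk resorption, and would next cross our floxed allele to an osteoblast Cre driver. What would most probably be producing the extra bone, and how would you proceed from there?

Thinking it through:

What does the anatomy tell me? Trabeculae made beneath the growth plate must be removed to open the marrow cavity. If they fill the shaft at three weeks, removal has probably failed. Do plentiful osteoclasts argue otherwise? No. Cells that cannot acidify or digest matrix often accumulate, as in osteoclast-rich osteopetrosis.

Can doubled CTX overrule that? I need to ask what the assay sees. It detects a collagen fragment in serum, whichever cell or protease released it. A skeleton packed with trabeculae offers far more surface, so weak or abnormal degradation could still give a large total. Rapid growth and renal clearance also affect the level. Fasting reduces feeding variation, but it does not make CTX a measure of successful excavation.

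Does dividing by TRAcP 5b fix this? Only if both markers keep their usual meanings in the mutant. TRAcP 5b is a secreted, proteolytically processed enzyme as well as a proxy for cell number. A trafficking or protease defect could shift both terms. I would trust the unopened shaft over the ratio.

What would the osteoblast cross tell me? If the defect lies in osteoclasts, I could spend months breeding mice with normal bones.

So I think the extra bone most probably comes from defective resorption by osteoclasts that are present but ineffective. I am fairly confident, although the serum values cannot identify the lesion. I would hold the cross for two checks. First, stain the existing sections with safranin O, since cartilage cores deep in the shaft would indicate unresorbed primary spongiosa. Second, grow mutant and littermate osteoclasts from spleen on bone slices and compare pit area and depth per cell. If mutant pits are deficient, use an osteoclast lineage driver such as LysM-Cre. I would turn to the osteoblast driver if those cells resorb normally.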